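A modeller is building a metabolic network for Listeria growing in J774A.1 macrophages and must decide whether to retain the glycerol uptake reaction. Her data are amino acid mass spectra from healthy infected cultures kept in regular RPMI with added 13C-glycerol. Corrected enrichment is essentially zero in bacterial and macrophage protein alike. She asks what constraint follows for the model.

Label travels from medium to host to bacterium. To a first approximation, bacterial enrichment is therefore E = D × U, where D is the enrichment of glycerol reaching the bacteria and U is glycerol's share of their protein carbon. Zero E implies zero U only if D is positive. Here even 2.5 mM glucose can eliminate labelling, possibly by blocking delivery, and RPMI contains 11 mM. No constraint follows.

To raise D while sparing the host, grow cells with glucose, wash at infection, and supply 20 mM labelled glycerol without glucose for only about six hours. Evidence is limited, so verify that host labelling appears.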